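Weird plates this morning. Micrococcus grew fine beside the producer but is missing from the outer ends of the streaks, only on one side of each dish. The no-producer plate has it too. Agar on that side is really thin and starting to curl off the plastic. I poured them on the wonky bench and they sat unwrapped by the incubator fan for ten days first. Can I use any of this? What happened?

The thin side of the agar almost certainly dried out. The sloping bench gave you a wedge, and ten days by the fan left the shallow end too dry and concentrated for Micrococcus to grow. The same gap on the no-producer plate shows that it isn't antibiosis, which would also normally be strongest beside the producer.

You can salvage a little, after photographing the plates and marking the thin sides:

- Record the missing outer ends as unreadable because of drying, and don't count them as inhibition.
- Where the agar is sound and the matching control streak grew well, growth right up to the producer is a provisional negative under these conditions.
- Don't compare distances or drop an isolate on this run, since uneven depth and drying affect both production and diffusion.

I'd repeat any that matter, with these changes:

- Pour about 25 mL per 90 mm dish, giving roughly 4 mm depth, on a surface checked with a spirit level. Use 30 mL for long incubations.
- Dry only until the surface moisture goes, usually 15 to 30 minutes in the hood, then store inverted and bagged at 4 °C.
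- Incubate away from the fan in a loosely closed box with a damp towel, or wrap the edges with Parafilm. This matters most while the producer has its head start.
- Give the no-producer plate the same incubation time and shelf, and add fresh Micrococcus to all the plates together.

Before inoculating, hold each plate at eye level and discard any that are wedged or pulling from the wall, including leftovers from this batch. If the control streaks then grow from end to end, you've fixed it. If the producer needs so long that plates still shrink, grow it separately on deep agar and transfer plugs onto a freshly seeded Micrococcus lawn.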